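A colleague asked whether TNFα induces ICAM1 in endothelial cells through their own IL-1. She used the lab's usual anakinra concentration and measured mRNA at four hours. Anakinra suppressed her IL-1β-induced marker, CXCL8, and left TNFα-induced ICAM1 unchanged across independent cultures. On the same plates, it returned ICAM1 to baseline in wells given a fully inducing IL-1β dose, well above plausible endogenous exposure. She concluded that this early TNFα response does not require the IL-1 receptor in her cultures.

An antagonist result can mislead when the dose has been validated only on a marker and the gene of interest saturates at much less ligand. Residual signaling can then keep that gene fully on while the marker drops sharply.

Here, however, anakinra abolished the induction of ICAM1 itself by IL-1β, on the same plates and at the same time point. The challenge was fully inducing and exceeded what the cells could plausibly supply. Whatever signaling escaped the antagonist was therefore too weak to sustain ICAM1, regardless of how its sensitivity compares with that of CXCL8.

The ordinary reading is correct, and she needs no further titration or higher dose to make it. She should plot ICAM1 for vehicle, TNFα and IL-1β with and without anakinra, give the concentrations, and report the effect on the TNFα response with its confidence interval. Her conclusion is already confined to the receptor, the early response and her culture conditions, so it can go into the manuscript as written.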